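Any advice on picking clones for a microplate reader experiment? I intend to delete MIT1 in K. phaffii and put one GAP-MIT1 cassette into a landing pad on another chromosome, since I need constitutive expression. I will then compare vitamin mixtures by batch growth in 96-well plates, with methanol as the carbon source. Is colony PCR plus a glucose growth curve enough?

Most people would take a PCR-positive clone that thrives on glucose, but that clone will still grow slowly on methanol. With native MIT1 gone, one GAP-driven copy provides too little activator, so you would be comparing vitamins in an impaired host. Two copies restore normal growth in this species.

Build two-copy clones, confirm the number in three of them, and read them beside a native-promoter strain for several days with only your working methanol concentration as carbon. If they lag, add a copy and retest, reverting to the native promoter if that fails. Screen your vitamins with a clone that keeps pace.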